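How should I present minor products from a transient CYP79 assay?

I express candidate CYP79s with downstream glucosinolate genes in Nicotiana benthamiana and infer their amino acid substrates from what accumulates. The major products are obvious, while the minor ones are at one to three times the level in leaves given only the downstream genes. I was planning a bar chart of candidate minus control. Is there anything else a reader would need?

Add a second control expressing an active CYP79 that does not use the amino acid in question, with identical downstream genes and strain doses. Then plot unsubtracted values beside both controls, marking detection limits.

An active CYP79 can wipe out the host's background, so your differences could hide real minor activity. Even a bar level with the no-CYP79 control could be wholly enzymatic. Few observations support this effect, so compare your two controls to check it, without treating the new one as a blank. Name the downstream pathway in the legend, because the profile depends on it.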